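Nerve branches on the flight muscles of an ageing mutant fly can lengthen even as their synapses decay. A membrane stain displays them handsomely either way, so measuring length misses a decline that staining for synaptic proteins reveals.

Chromosomes in an Arabidopsis repair mutant can be equally deceptive. They may appear intact at the first meiotic division and fall apart at the second, probably because sister chromatids hold the pieces until they separate. Each observation can look the same in success and failure.

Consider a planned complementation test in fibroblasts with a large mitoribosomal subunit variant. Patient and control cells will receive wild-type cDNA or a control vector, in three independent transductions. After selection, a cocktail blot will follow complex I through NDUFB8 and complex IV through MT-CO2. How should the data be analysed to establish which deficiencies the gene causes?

This analysis rests on a structural sign, and a sign that outlasts function can register neither its loss nor its return. Like the long branch or the seemingly whole chromosome, MT-CO2 can look normal in mitoribosomal fibroblasts whose complex IV is deficient. Slow turnover is a possible but untested reason. An unchanging band would make the uncorrected cells seem healthier than they are, and the gene seem irrelevant to complex IV.

Add complex IV activity and a separate blot for nuclear-encoded COX4 before collecting the data. For each measure, calculate the patient/control ratio within each vector, treating transductions as replicates. A deficit caused by the gene should improve only with the cDNA. Include uncoupled respiration, since rescue can be partial. If COX4 and activity recover, do not count persistently normal MT-CO2 against the variant.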